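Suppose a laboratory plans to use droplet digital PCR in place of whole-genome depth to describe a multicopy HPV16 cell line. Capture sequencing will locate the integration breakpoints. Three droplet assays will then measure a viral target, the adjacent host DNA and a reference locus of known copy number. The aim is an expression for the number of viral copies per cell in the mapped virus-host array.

The essential step is to multiply the droplet total by the share of viral signal in junction bands on a single-cutter Southern blot. The reason follows from what each measurement counts.

1. Let A be copies in alternating virus-host repeats, T those in virus-only tandem arrays, and E episomal copies. With DNA digested to separate linked targets, the viral assay estimates N = A + T + E.

2. The flanking assay counts host sequence whether or not virus adjoins it, so agreement with N does not establish that T is zero. In W12-derived HPV16 subclones, both arrays coexist despite matching copy numbers, one major breakpoint pair and one prominent interphase focus. Counting in droplets leaves that ambiguity intact.

3. Establish which arrays are present by fiber-FISH. Hybridize 200 ng of 8 kb viral probe and 620 ng of differently colored 25 kb flanking probe per 20 µL. Counterstain, and score all virus-positive fibers, including those lacking flank. Intervening host DNA spaces the viral signals, whereas virus-only repeats give long unbroken tracks. Fibers often break inside arrays, and their proportions cannot supply A/N.

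4. Take DNA from the passage used for sequencing and droplets. Digest one portion with an enzyme that does not cut the virus, to reveal episomes. Digest another with one that cuts it once and predicts junction fragments distinct from genome length. Blot both beside a diluted viral standard, using a full-length viral probe.

5. Cutting once per genome releases genome-length pieces from head-to-tail repeats and circles. Call their signal G. Alternating repeats release fragments extending into host DNA. Call their summed signal J.

6. Signal roughly follows the amount of viral DNA, so where these bands account for the lane, A ≈ N × J/(J + G).

This is a culture average that neither locates the remainder nor identifies the cells carrying it. Report A for the mapped array and list N − A separately.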